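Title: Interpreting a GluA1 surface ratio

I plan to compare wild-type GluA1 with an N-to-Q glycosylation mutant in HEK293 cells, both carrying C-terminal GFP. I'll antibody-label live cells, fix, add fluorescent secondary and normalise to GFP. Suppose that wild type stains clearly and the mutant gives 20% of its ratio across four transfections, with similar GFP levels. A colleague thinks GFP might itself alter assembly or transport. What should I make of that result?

Your ratio compares receptor that antibody can reach on a live cell with fluorescent receptor anywhere in that cell. After synthesis, GluA1 must fold, assemble, leave the endoplasmic reticulum and stay at the surface. Protein retained or internalised along the way can still contribute GFP, so similar GFP levels argue against poor expression or wholesale degradation as the cause of the loss.

Your colleague is right that a C-terminal tag can affect trafficking, particularly by masking GluA1's PDZ-binding end. But both constructs carry it, and tagged wild type clearly reaches the surface. To create a fivefold difference, GFP would have to hinder the mutant selectively and severely. The tag is cytoplasmic, whereas the glycosylation site is across the membrane, and HEK293 cells lack the synaptic machinery for which that tail matters most. Such an interaction is possible, but much less likely than a direct effect of the mutation on folding or export.

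At the labelling step, mutant receptor could reach the surface yet bind antibody poorly. That would require losing about 80% of the binding, which is credible mainly if the substitution lies in or near the epitope. Check its position, and if it is close, compare antibody-to-GFP ratios in permeabilised cells. Fixation and secondary staining come after primary binding and are shared, so they have little opportunity to distinguish the constructs.

I would read this as a substantial defect in surface expression, with the mutant showing about a fifth as much surface receptor per unit expressed. The GFP concern doesn't overturn that. Retention in the endoplasmic reticulum is the likeliest cause, although the ratio cannot separate it from faster internalisation, or distinguish loss of the glycan from the amino acid change. Endo H sensitivity would be a useful next test of where the mutant stalls.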